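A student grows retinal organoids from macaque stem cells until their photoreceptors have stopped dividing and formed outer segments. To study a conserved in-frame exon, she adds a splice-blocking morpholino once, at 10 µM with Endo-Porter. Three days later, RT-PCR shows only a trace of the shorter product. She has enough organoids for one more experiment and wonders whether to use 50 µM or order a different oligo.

**1. What would a quick verdict of "ineffective" get wrong?**

It would treat day three as the peak. In mature retinal organoids, skipping can climb for weeks, perhaps because a stable oligo enters slowly and is not diluted by division. Replacing it could waste a good reagent, while 50 µM risks damaging the tissue.

**2. How should she use the remaining organoids?**

She should stay near 10 µM, checking lactate dehydrogenase release for toxicity, and compare one dose with four weekly doses. Each schedule needs age-matched organoids given a control oligo, with medium changes recorded. At weekly harvests through at least day 28, she calculates percent skipping as 100 × skipped / (skipped + full-length). More time and more doses come before a stronger dose.

**3. What can she reasonably expect?**

As a planning guide, about a third of transcripts may lack the exon a month after one dose, and over half with weekly treatment. The evidence is narrow and may not transfer to her line, so her own time course must confirm the rise.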